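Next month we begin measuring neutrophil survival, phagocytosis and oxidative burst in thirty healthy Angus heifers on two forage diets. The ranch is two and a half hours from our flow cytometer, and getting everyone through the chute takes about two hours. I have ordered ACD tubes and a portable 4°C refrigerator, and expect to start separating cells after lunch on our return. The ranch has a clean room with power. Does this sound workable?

Take a centrifuge to the ranch and start isolating each batch within three hours of its first draw. Under your plan, the earliest tube waits four and a half hours before you add packing, lunch or handover. Near six hours, expect many preparations to miss 80% viability and burst to weaken. Neutrophils keep entering apoptosis in the cold, and ACD buys no more time than EDTA.

A courier would barely help, since 180 minutes minus 150 for driving leaves only 30 for everything else. Work in small batches containing both diets, record every delay, and keep medium glucose fixed. Run the assays promptly on site too, with a portable cytometer or a validated staining and fixation procedure, because isolated cells also age.

Rehearse with paired tubes, one processed at once and one at your longest delay. Using a granulocyte marker and a loose scatter gate, count preparations with at least 80% of neutrophils negative for both annexin V and propidium iodide. Evidence between three and six hours is lacking, so validate any extension.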